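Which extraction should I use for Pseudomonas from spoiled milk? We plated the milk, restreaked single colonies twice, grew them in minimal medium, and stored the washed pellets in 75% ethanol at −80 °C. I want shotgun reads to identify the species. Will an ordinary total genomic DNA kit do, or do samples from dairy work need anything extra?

Your ordinary kit will do. Extra treatment matters when you sequence scarce bacteria directly from milk, where the animal usually supplies over 95% of the reads. In that case, host depletion with HostZERO is worth piloting even after ethanol storage, with blanks to catch reagent Pseudomonadaceae.

Your pellets grew from purified colonies, so there are no cow cells to remove, and depletion would only add cost and risk losing DNA. Spin the cells down, remove the ethanol thoroughly, and extract total DNA alongside a routine blank. Then sequence, assemble and compare with reference genomes.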